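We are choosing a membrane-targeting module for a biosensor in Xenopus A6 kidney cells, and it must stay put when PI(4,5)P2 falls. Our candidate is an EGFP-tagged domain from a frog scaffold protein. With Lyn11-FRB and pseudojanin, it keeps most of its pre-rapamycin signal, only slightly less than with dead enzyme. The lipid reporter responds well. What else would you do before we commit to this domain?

These percentages come from dividing each cell's signal by a baseline recorded after hours of Lyn11-FRB expression. That anchor can itself reduce a protein's membrane localization. The division hides the loss, the dead control shares it, and a responsive reporter does not rule it out. You could be watching a small, tightly bound remainder.

1. Start with the most important comparison. Without rapamycin, image the domain alone, with anchor, and with the whole system. Match expression, total DNA and time after transfection. Put free EGFP in its own well, and keep lipid reporters separate because they can also displace the domain.

2. Calculate L = 100 × M/(M + C) from mean membrane and cytosolic intensities. Compare the unnormalized values, and inspect any membrane structures the domain usually forms.

3. Work out what complete release would leave, which is 100 × L(EGFP)/L(baseline). If EGFP scored 16 and your baseline were 20, a fully released domain would still read 80%.

4. If the anchor lowers L, try less of it or another tether. Neither fix is assured, so verify that the baseline recovers and rapamycin still releases the reporter.

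5. Test your weak response with no anchor present. Co-express the domain with constitutively active 5-phosphatase IV for roughly 14 hours, and compare with inactive enzyme and domain alone. A PI(4,5)P2 reporter should leave the membrane while a phosphatidylserine reporter stays.

Loss specific to active enzyme argues against this module, although it could reflect impaired recruitment, impaired assembly or indirect effects of long depletion. To test direct binding, use PI(4,5)P2 vesicles with and without phosphatidylserine, which can strengthen binding.

If the anchor leaves L unchanged and well above EGFP, your original experiment stands as a test of retention over minutes. Anchor interference has been seen with one oligomerizing protein, and its mechanism and generality are unknown.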